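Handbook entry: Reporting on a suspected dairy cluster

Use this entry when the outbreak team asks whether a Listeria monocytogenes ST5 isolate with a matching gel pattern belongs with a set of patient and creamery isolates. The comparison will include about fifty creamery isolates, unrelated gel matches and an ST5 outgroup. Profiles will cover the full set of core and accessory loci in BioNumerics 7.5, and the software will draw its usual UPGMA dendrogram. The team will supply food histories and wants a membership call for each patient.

1. Run UPGMA on the full profiles as usual. It can misplace a close, unlinked isolate inside an outbreak when the input is restricted to core loci. These profiles include the accessory loci, so this is whole-genome multilocus sequence typing, on which UPGMA separates such ST5 isolates in this software.

2. Find the clade containing the linked patients and their matching creamery isolates. The creamery isolates show the diversity at the source, while the outgroup and unrelated gel matches show what lies beyond it.

3. Read each candidate's position on the dendrogram. Branching is what defines the group, because a close outsider can be fewer alleles from one member than two members are from each other.

4. Put the food history beside each placement, as in any outbreak report. The tree describes ancestry, and the history describes exposure.

5. Issue the report from this dendrogram, which already provides the whole-genome evidence. List patients inside the clade with compatible histories as members, and list those outside it as separate from the creamery cluster.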